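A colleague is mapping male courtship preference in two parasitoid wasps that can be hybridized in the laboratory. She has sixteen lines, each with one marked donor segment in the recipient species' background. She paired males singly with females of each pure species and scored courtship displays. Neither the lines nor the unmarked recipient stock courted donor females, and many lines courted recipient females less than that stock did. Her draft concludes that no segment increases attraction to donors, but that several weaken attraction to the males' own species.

Offering both pure species and comparing lines with the parent stock is the standard design, but here it supports neither conclusion. If several cues each suffice for rejection, a segment that changes the response to one still yields no donor courtship. Meanwhile, markers or foreign segments may depress courtship generally, which resembles weaker attraction.

She should pilot F1 hybrid females as an intermediate target. They must carry the donor cue and be courted sometimes, though clearly less than recipient females. Males carrying the whole donor chromosome should reverse that ranking. These checks are essential, because the approach rests on limited evidence from flies.

If they pass, she should divide each line's males equally between F1 and recipient females and calculate the fraction courting F1 females minus the fraction courting recipient females. General lethargy lowers both fractions but should not reverse their order. She should seek positive differences using Fisher's exact test with Holm correction, judge them against the other lines, and confirm them with recipient females bearing donor scent or solvent alone. Regions without a hit remain unresolved.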